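In label-free two-photon lifetime imaging of living human dermis at 760 nm, presumed mast cells with short lifetimes are about 2.5 to 2.7 times brighter than long-lifetime ones. Mast cells cultured without IgE sensitization show the opposite order: resting, long-lifetime cells are about 1.4 times brighter than activated, short-lifetime ones. Their lifetimes roughly carry over to skin, but planning from their brightness gets the dim group wrong. Searching skin for bright spots may undercount long-lifetime cells, although actual losses aren't established.

The cause of the reversal is unknown. On limited evidence, IgE-sensitized cultures and frozen sections share the order seen in skin, but with only about a 1.25-fold gap. Calibrate brightness in living skin.

1. Workable settings at dermal depth are 40–50 mW, 6.8-second frames, 410–680 nm detection and 7×7 pixel binning. Match power to depth, and use 3–5 mW for cultures and sections: 50 mW for 3 seconds at maximum zoom burns a section.
2. Search near capillary loops, about 80–120 µm deep, for granular cells about 10 µm across. Gaps in the collagen second-harmonic image are a cue for cells, so inspect faint objects there too.
3. Fit two exponentials and group cells by amplitude-weighted mean lifetime. Start with above 1,000 ps and below 800 ps, then check your own distribution.
4. In a pilot, compare the groups' binned photon counts at matched depth and power. Cells that you found pass your detection threshold by definition, so check whether the dimmer group's counts run down to that threshold or to background.
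5. If they do, first try longer exposure, more binning or a lower threshold at fixed, safe power. These changes aren't established to recover real mast cells, and longer exposure needs its own safety check.
6. Check the size, shape, granularity and lifetime of newly detected objects, because elastin (near 1,600 ps), dendritic cells or dim macrophages could also raise the long-lifetime fraction. Lifetime, size and shape pick out stain-confirmed mast cells in frozen sections, but identity in living skin isn't confirmed.

The reversal holds in healthy forearm papillary dermis of skin types II–III and, on little evidence, in allergy and mastocytosis. It isn't established for darker skin, other wavelengths or other instruments, so run the pilot there too. Report lifetime groups without treating them as proven activation states.

If even the faintest cells sit well above threshold and background, keep your settings. Otherwise, adjust for the dimmer group, and report the fractions as setting-dependent if they shift.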